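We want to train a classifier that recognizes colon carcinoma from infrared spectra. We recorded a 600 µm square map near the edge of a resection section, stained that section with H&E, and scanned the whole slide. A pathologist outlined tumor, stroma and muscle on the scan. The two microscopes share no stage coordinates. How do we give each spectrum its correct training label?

Every label depends on locating the map, so we derive a score for candidate positions.

Each tissue type produces characteristic spectra and colors. At matched pixel size, k-means turns these into labels, initially eight spectral and ten stain clusters. Their correspondence is unknown, which suggests mutual information. For joint label frequencies p at one position,

MI = H(spectral) + H(stain) − H(p),

where H is entropy.

However, MI rewards any predictable pairing, including tumor lying on glass. Spectra and colors agree only loosely, so a wrong window mixing glass and tissue can beat the true one. A separate background class cannot prevent this, because MI ignores what classes mean.

Physics supplies one known correspondence: empty places should be empty in both images. We therefore label background 0 and cluster only the foreground. In the map, threshold integrated raw absorbance, since scattering correction makes empty pixels look absorbing. In the scan, subtract the glass color in optical density space and mark near-white pixels.

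Keeping background in p, let b be the fraction empty in both images and m the fraction empty in exactly one. Construct a preferred table q by multiplying every mismatched cell by 1−α and adding the removed probability to the background–background cell, giving b + αm. Tissue–tissue cells stay unchanged, leaving their correspondences free.

The cross-entropy is then

−Σ p·log q = H(p) − m·log(1−α) − b·log(1 + αm/b).

Substituting it for H(p) gives restricted mutual information:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

Use base 2 throughout and drop the last term when b = 0. Start with α = 0.25, which costs at most 0.42m bits.

Maximize RMI over positions, adding rotation if needed. Before copying the outlines onto the spectra, confirm that crypts overlap, m is small, and the location survives other cluster counts and α from 0.2 to 0.4.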